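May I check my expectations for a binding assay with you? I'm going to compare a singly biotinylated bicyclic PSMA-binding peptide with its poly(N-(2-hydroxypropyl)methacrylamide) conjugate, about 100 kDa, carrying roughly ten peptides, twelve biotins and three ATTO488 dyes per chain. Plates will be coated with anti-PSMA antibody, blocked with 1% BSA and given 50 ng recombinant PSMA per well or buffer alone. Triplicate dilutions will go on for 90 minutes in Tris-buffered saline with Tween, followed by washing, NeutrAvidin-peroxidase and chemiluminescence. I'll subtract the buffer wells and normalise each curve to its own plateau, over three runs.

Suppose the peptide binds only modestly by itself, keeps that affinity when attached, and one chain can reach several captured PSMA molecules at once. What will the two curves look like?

Under your assumptions, a lone peptide that lets go of PSMA is readily lost, whereas a chain held by several peptides stays in place long enough for a released one to rebind. That advantage applies during incubation and is reinforced during washing and detection.

One thing to consider is whether the carrier or its labels could stick and imitate better binding. Your buffer wells subtract sticking to the antibody, BSA and plastic, but not to PSMA itself. However, this polymer is neutral, hydrophilic and low-fouling, ATTO488 is very hydrophilic, and you have Tween present. To compete with ten real ligands, those components would need substantial affinity for PSMA, which there is no reason to expect. A peptide-free labelled polymer would confirm that, but I would expect it to sit near background.

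The twelve biotins can also recruit more peroxidase per bound molecule. That mainly changes signal height, which your normalisation removes, provided detection stays linear and both curves reach a true plateau. It should not create a large horizontal shift.

Finally, very tight binding can deplete the conjugate. Your 50 ng is roughly 0.5 pmol of PSMA, or at most about 5 nM in an assumed 100 µl, and only part will be captured. This could limit how low the midpoint falls and steepen the curve, understating the advantage without erasing it.

You should see two rising sigmoids on a logarithmic concentration axis, both ending at 100%, with the conjugate well to the left. As a rough estimate, expect a shift of one to three orders of magnitude per chain. Plot against peptide equivalents too, since that removes the tenfold contribution from loading, and the remaining shift reflects avidity. Extend the free peptide series high enough to reach its plateau, and report the midpoints as apparent EC50 values.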